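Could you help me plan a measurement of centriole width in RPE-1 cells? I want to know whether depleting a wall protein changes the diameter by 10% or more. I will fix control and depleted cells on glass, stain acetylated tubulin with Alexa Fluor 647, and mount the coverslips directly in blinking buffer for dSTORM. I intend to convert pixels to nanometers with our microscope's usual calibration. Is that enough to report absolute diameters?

Yes, it is. Centriole widths can be underestimated in expansion microscopy, where lengthy methacrolein anchoring can leave the organelle less expanded than its gel. Your cells go straight from staining into imaging buffer, with no anchoring or swelling, so the microscope alone sets the scale.

1. Confirm that the pixel calibration belongs to the objective, camera and binning you will use. A stage micrometer will settle any doubt.

2. Fix and stain both groups together with the same antibodies. Antibodies add some distance between tubulin and dye, and matching the labeling keeps that contribution comparable. Verify the depletion on a parallel sample.

3. Add fiducial beads, use fresh blinking buffer, and keep the illumination and exposure settings the same for both groups. Keep blinking sparse enough to fit individual molecules.

4. Choose centrioles seen end-on, since tilt distorts the ring. Set a roundness criterion beforehand, and compare centrioles of similar maturity.

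5. Correct for drift, merge localizations of the same molecule in consecutive frames, and apply identical quality filters throughout.

6. With the sample names hidden, fit a circle to each ring and take twice the radius as its diameter. Convert to nanometers with the pixel calibration.

7. Repeat with independent cultures, using the spread in your first control set to decide how many are needed to detect a 10% change. Calculate the difference and its confidence interval with cultures as the replicates.

Describe the quantity as the diameter of the antibody-labeled acetylated-tubulin ring, and give the localization precision alongside it. Go ahead and report those diameters using your usual calibration.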